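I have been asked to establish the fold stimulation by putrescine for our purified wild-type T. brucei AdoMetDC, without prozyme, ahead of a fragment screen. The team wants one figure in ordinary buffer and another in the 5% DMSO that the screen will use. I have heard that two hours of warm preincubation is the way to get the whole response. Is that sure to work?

For the ordinary buffer, yes. This is the very enzyme reported to become fully active with putrescine that way, with its basal rate untouched. If I measured right after mixing, I might come up short and would not know by how much.

I need 20–40 µM protein in 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Tubes with and without 4 mM putrescine will sit at 37°C for 2 h before I add substrate, well below Km. I expect a ratio near 20.

I cannot promise the same in DMSO. It might change the timing, or erode basal activity and hand me an impressive but false ratio. I will sample both solvent arms after a quick warm-up and at 1, 2 and 3 h, using short assays.

The buffer figure gets the standard two hours. For the DMSO figure, I will take the earliest time that gives the highest stimulated rate without basal loss.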